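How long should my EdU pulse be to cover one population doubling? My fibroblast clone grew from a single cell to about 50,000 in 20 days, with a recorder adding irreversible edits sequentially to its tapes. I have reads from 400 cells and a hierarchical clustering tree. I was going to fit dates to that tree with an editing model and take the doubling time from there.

Infer the tree's shape and dates together, for example in SciPhy with a 20-day origin. Re-dating a frozen clustering tree can more than double net growth r, cutting your pulse, ln(2)/r, to under half its proper length. If computing is tight, just multiply order-aware UPGMA branches by 20/(root height) and fit a birth-death-sampling model with those times fixed. Estimate the sampling fraction too, as imposing the counted one can bias r. The evidence here is slim, so verify that exp(20r) lands near 50,000 and that the doubling time is plausible for fibroblasts.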